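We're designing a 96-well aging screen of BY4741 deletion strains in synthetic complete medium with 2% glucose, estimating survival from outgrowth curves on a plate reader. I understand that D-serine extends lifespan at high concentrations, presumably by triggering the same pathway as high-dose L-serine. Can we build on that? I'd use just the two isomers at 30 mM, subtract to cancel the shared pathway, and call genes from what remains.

A shared mechanism is possible, but D-serine might also act separately, and how it works is unknown. Your subtraction assumes that both isomers contribute the same shared effect in every mutant. A deletion that changed only the D-serine response would then be mistaken for an L-serine hit.

Screen at 5 mM, where L-serine extends the parent's lifespan and D-serine does not. At 10–30 mM, subtracting D-serine understates the benefit, and 30 mM L-serine can still work strongly in mutants that lose the low-dose response.

Give every strain triplicate wells with no supplement, each isomer at 5 mM from inoculation, and glucose restricted to 0.5%. Include the parent to check that the pattern carries over to your plates. Compare mean lifespans with confidence intervals against each strain's own untreated wells, since some deletions are already long-lived, and report L minus untreated, D minus untreated and L minus D.

Save matched higher doses for follow-up, and prioritize deletions that lose the 5 mM L-serine benefit while still responding to glucose restriction.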